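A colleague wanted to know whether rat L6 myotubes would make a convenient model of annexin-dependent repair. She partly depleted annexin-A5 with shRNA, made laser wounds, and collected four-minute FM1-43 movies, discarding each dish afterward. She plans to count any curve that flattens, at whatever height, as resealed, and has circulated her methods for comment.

Repeat this on gridded dishes, mapping every target and scoring it as present or gone an hour after wounding. With incomplete depletion, high plateaus and slow rises can make around half the curves unreadable, so flattening does not establish repair. Report the fraction of all wounded cells that vanish, against scrambled controls. Should depletion hinder fusion, transduce about eight hours after differentiation begins. This readout has a mixed record across laboratories, so confirm that uninjured cells remain attached in both conditions and stain the remaining targets for viability.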